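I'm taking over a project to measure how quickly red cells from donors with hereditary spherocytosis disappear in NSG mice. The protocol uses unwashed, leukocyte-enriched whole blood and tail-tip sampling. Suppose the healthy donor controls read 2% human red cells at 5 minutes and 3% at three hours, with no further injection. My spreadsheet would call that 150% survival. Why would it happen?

A rise like that is known behavior for this preparation in these mice. It can continue for 2–4 hours, and platelets and leukocytes can rebound as well. The 150% would tell me that my first reading didn't represent everything injected.

I can't say why from the curve alone. Cells might lodge somewhere and later return. Alternatively, short-lived aggregates or sluggish tail circulation might make the first count too low. To separate returning cells from a sampling artifact, I'd include fluorescent mouse red cells as a tracer, sample a second site, and examine what my singlet gate excludes.

I wouldn't fit a half-life from that baseline, or trust that bleeding sooner would repair it. For the clearance question, leukoreduced packed cells are a workable choice because they don't rebound. They do undergo selective loss before 5 minutes, and early loss could matter with fragile patient cells.

I'll therefore try dose-matched, leukoreduced cells from both donor groups, fix the baseline at 2 minutes, and show unadjusted frequencies with every relative survival curve.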